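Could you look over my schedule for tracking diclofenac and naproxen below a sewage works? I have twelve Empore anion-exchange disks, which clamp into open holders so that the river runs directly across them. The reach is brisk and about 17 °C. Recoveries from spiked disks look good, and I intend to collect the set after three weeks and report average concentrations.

Change the exposure first. In fast water, bare disks can start losing structural integrity after about a week, so yours may be difficult to process at all. That timing rests on limited evidence, so try spares in your reach. Keep bare disks for one-to-four-day detection screens.

For averages, fit 0.2 µm polyethersulfone membranes and calibrate the assembly for both drugs. Even covered, these disks can reach half of equilibrium in six days with some herbicides. Measure your drugs' half-times, retrieve while uptake remains linear, and cover the three weeks with successive sets.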